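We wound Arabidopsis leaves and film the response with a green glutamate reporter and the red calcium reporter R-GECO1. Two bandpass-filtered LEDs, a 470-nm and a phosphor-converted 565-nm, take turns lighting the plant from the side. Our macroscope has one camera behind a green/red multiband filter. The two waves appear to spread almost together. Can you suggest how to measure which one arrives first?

Before comparing arrival times, make sure the red wave is entirely red fluorescence. Your 565-nm LED has an additional peak around 425 nm that may escape its bandpass and excite the glutamate reporter. The multiband filter would pass this green emission, which could make the waves look more synchronous than they are.

1. Check the bandpass's violet transmission and put a 450-nm longpass in that LED's beam.
2. Film a leaf carrying only the green reporter with and without the longpass, since the effect depends on the sensor and optics. If the 565-nm frames lose more than ordinary filter transmission explains, repeat the wounding movies with it installed.
3. Calibrate both purified reporters against buffer at your powers and exposures. For the red protein, the slope of blank-subtracted F470 against F565 gives C(red).
4. If red contributes appreciably to the green frames, use the clean movies to compute F470 − C(red) × F565 before ΔF/F. Doing this with contaminated red frames would remove real glutamate signal.

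You can then estimate the delay. Treat a negative cross-correlation dip at zero lag as possible oversubtraction.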